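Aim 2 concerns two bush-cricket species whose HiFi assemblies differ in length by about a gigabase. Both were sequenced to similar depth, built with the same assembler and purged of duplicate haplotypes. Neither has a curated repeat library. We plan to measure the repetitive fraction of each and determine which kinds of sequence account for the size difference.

The customary RepeatModeler and RepeatMasker run can miss most long satellite arrays, because it targets interspersed elements and short tandem units. Such arrays could explain the size difference. For each species, we will therefore hardmask interspersed hits in a copy, run Tandem Repeats Finder on it, and merge its intervals with RepeatMasker's. That union, divided by assembly length, gives the repetitive fraction, and the same intervals will softmask the original. Class shares will be reported as ranges across this pipeline and HiTE, since matching interspersed totals can conceal conflicting classifications.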